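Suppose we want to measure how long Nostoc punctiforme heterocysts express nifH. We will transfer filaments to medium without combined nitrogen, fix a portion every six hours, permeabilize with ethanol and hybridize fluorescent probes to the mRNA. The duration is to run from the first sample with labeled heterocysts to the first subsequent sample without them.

A FISH signal arises when a cell contains the transcript and the probe reaches it. Roughly, signal above background equals abundance times accessibility, so a zero can come from either factor. If a maturing envelope shuts probes out, a cell full of mRNA will look empty.

Nor need a zero be final. Ethanol-treated Anabaena PCC 7120 heterocysts show cox2 signal up to about 20 hours after step-down, lack it at 24, and show it at 48, even in mature-looking cells. Nostoc nifH could follow another schedule or have no interruption.

Three requirements follow. First, sampling must outlast the first zero. Second, accessibility needs its own measurement, so run ribosomal RNA probe and no-probe aliquots, and disregard heterocyst blanks whenever ribosomal labeling is confined to vegetative cells. Third, signal cannot tell us a cell's stage, so identify mature heterocysts by reduced chlorophyll fluorescence together with a thick envelope.

We will therefore pilot the six-hour series through at least 48 hours, accepting an endpoint only where probes demonstrably enter and RT-qPCR agrees.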